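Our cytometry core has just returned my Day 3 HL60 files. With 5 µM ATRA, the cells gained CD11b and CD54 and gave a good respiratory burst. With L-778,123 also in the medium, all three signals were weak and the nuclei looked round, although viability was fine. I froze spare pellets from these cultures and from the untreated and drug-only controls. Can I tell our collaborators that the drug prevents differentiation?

Extract RNA from those pellets before you write to them. HL60 cells kept in L-778,123 can look immature by staining, burst and morphology all at once while their granulocytic program is under way. The surface defect probably reflects the need for prenylated proteins in vesicle transport, though this is inferred.

Run RT-qPCR for ITGAM, ITGB2 and JAML. Subtract the Ct of a reference you have shown to be stable from each target Ct, then subtract the corresponding untreated value to get ΔΔCt. Report 2^(−ΔΔCt). If the combination resembles ATRA alone and stands well clear of the untreated and drug-only samples, the program is active. No threshold has been validated, so use independent repeats to interpret anything intermediate.

Next, start fresh ATRA cultures with and without the drug, and move them into plain medium after washing at 24 hours. Look for surface markers and burst on Day 3 to confirm that the cells can become functional. Their nuclei should remain unsegmented. Only failed mRNA induction in live cells would justify the message you proposed.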